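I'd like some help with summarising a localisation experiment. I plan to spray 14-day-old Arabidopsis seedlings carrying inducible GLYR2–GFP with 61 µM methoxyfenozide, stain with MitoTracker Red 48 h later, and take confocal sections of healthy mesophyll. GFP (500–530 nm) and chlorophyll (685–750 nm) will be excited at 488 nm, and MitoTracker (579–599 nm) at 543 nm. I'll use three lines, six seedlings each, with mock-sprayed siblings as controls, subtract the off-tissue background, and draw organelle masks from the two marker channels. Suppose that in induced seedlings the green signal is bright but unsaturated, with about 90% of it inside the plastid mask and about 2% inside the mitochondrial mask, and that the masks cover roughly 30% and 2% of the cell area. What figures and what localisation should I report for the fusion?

My first question is whether anything besides GFP could make the plastids green. Chlorophyll absorbs at 488 nm, but emits almost nothing at 500–530 nm. Damaged cells can fluoresce green, although these will be healthy. MitoTracker Red also emits well beyond the GFP window, and its 543 nm excitation cannot produce appreciable emission there. Off-tissue subtraction won't remove autofluorescence, but to explain this result, identically stained mock siblings would have to be nearly as bright as induced plants. I expect them to be dim.

Could the treatments move the protein? Methoxyfenozide activates an insect receptor and has no obvious route to altering plant organelle import. The dye and its solvent could disturb mitochondria, but brief staining comes after two days of import and shouldn't release accumulated protein. Mounting could bruise cells, which choosing healthy mesophyll largely deals with.

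What needs more care is the small mitochondrial figure. Dividing signal share by area share gives 90/30, or 3-fold enrichment, for plastids, and 2/2, or 1-fold, for mitochondria. However, the remaining 68% of the area holds only 8% of the signal, so mitochondrial pixels are roughly eight times brighter than that remainder. Does that establish targeting? I don't think so, because the remainder is largely dark vacuole, and mitochondria lie in thin cytoplasm beside bright chloroplasts. Blur from just 2% of the plastid signal would explain it all. Equally, I can't exclude a small real pool.

I would report GLYR2–GFP as predominantly plastid-localised in mesophyll 48 h after induction, with about 90% of the signal in 30% of the area (3-fold enrichment). For mitochondria, I would report about 2% in 2% of the area, with no enrichment over the cell average, leaving a minor pool unresolved. I would give these values for each line, alongside mock images at identical settings.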